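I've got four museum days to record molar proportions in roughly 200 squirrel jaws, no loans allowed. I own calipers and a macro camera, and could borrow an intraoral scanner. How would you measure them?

I'd photograph them all with the macro camera and measure at home. Photographs give you crown areas as well as lengths and widths, and can be rechecked after you leave. Four days allows roughly seven minutes a jaw after setup, so aim for four or five.

Use a copy stand, diffuse light and a remote release, starting at ISO 100 and f/8. Frame the cheek teeth with a little room to spare, lock the lens focus, and focus by moving the camera or specimen so magnification stays constant. Support each jaw on foam or a small beanbag, with the occlusal plane parallel to the sensor. Put all three molars and a scale at crown height in one frame, so calibration errors cancel in the ratios. Shoot the label first, then the row twice.

Use the same side throughout, substituting the other when damaged, and record wear. Skip rows with unerupted third molars or worn away margins. Squirrels have one lower premolar that looks much like a molar, so take care to measure the last three of the four cheek teeth.

Spend the first hour taking a few jaws through to finished measurements, and aim to finish the main run on day three. Keep day four for reshoots and for repositioning and rephotographing 20 jaws to estimate error. Take caliper readings on those too, if the curator permits. Check sharpness before returning each drawer and back up nightly. At home, trace the crowns in Fiji and record maximum lengths and widths too. If you're testing the inhibitory cascade, analyse and report length and area separately. Neither is established as better, and because width can change differently from length along the row, the same M3 may fall above the prediction by one and below it by the other.

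The intraoral scanner is the better choice if you need crown relief, or if the teeth tilt too differently to level together. It can struggle with small teeth and round off the contacts, so try it on a similar jaw and confirm that you can export meshes. Calipers alone are a reasonable fallback for large species, but give only rectangular area estimates.

Rehearse the setup before you travel, and send the curator your specimen list so the drawers are waiting.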